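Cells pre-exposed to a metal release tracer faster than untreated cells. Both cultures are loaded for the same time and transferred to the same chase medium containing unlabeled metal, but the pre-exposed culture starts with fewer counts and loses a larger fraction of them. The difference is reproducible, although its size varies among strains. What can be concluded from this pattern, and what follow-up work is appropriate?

Pre-exposure changes how the cells handle the metal, most likely by inducing efflux, which would explain both lower loading and faster loss. It isn't proof, though. Reduced uptake or occupied internal binding sites could leave more of the label loosely bound, and damaged cells could leak.

First, repeat with a brief EDTA wash, matched starting counts and a membrane integrity check, comparing rate constants over a full time course. Measure uptake over the first minute or two, and total metal by ICP-MS before and after the chase, since carried-over or incoming metal dilutes the tracer. A chase near the inhibitory concentration may overload untreated or sensitive cells and slow their label loss, so try a weaker one if their total metal soars.

Induced export should require energy and protein synthesis during pre-exposure. If it does, measure candidate exporter expression and test a deletion with complementation. Compare strains at equally tolerated pre-exposure and chase doses before interpreting their differences.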